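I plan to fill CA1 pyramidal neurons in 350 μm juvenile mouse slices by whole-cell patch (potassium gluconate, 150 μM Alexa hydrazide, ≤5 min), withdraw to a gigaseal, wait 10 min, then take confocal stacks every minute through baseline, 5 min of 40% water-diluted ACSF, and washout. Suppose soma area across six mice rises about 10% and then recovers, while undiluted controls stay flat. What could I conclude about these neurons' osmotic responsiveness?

The main thing to weigh is whether filling makes a neuron swell when an untouched one wouldn't, since flat controls can't exclude that. Five minutes of whole-cell access does exchange small somatic solutes, and poorly permeant gluconate could blunt volume regulation by replacing anions that normally leave. However, a roughly isotonic internal adds little osmotic load and no obvious water pathway. The dye contributes well under 1 mOsm against a drop of about 120 mOsm, and its hydrazide has few reactive carbonyls to attack in a living cell. Withdrawal damage or dye-sensitised phototoxicity would tend to cause progressive swelling and blebbing, including in controls. With resealing, a stable baseline and recovery on washout, loading might alter the amplitude but is unlikely to create the response.

The added water also lowers sodium, potassium, calcium, magnesium, glucose and bicarbonate by 40%. That can change excitability and, at constant CO2, lower bath pH by about 0.2 units. Over five minutes, these effects are probably secondary to the osmotic step. An ideal osmometer would gain about 67% in volume, whereas your 10% area increase implies roughly 15% if expansion is uniform, so osmosis is more than sufficient.

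Slice swelling can also move a soma through the focal plane. That could distort single-plane measurements, but stacks spanning the whole soma largely remove the problem, provided you outline it consistently as the dye dims.

You could conclude that juvenile CA1 pyramidal somata in these slices are osmotically responsive, swelling within minutes of a severe hypoosmolar challenge and returning to baseline in normal ACSF. Report the 10% area change as the measurement and any volume as an estimate. Recovery during washout shows reversibility, but does not demonstrate active volume regulation, and the experiment leaves the route of water entry open.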